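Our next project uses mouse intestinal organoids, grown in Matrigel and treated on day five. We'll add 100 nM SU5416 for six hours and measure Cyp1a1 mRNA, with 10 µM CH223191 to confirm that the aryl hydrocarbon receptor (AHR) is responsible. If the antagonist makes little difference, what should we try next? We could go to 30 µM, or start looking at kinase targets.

Both options assume that enough inhibitor must silence any signal through its target. But inhibitors can discriminate between ligands, and then adding more may bring only side effects. You could read continued Cyp1a1 induction as clearing AHR, and chase kinases for nothing.

In short hepatoma reporter assays, 100 nM SU5416 can remain almost fully active with 10 µM CH223191, while still needing AHR. There's no established explanation and labs report mixed results, so in organoids treat it as a possibility to check. First see whether 10 µM antagonist inhibits 1 nM TCDD, and troubleshoot if it doesn't. Then lower SU5416 stepwise to below its EC50, with and without antagonist. If inhibition stays weak, compare wild-type and AHR-deficient organoids. Induction should vanish in the latter if the receptor is responsible.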